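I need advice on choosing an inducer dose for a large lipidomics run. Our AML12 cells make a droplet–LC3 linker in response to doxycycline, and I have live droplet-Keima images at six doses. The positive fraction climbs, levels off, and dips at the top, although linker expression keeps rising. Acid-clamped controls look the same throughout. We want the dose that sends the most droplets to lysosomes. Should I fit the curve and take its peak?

Hold off on fitting, because detection may worsen as dose rises. Lysosomes receiving more lipid can become less acidic and discharge their contents, producing a peak while delivery is still climbing. Clamping imposes the same pH everywhere and conceals this.

Rebuild the curve with sensitivity measured at every dose. Add distinguishable LAMP1 and neutral lipid labels, and determine which droplets are completely surrounded in z-stacks. Keep one Keima threshold, the 99th percentile of neutralized droplet ratios. At each dose, calculate (p − b)/(s − b), where p, s and b are the shares of all, surrounded and free droplets exceeding it. Never reuse a low-dose s at higher doses. Wherever s falls near b, substitute the directly counted surrounded fraction. Include a nonbinding linker at matching expression.

Across the same doses, measure surface LAMP1 and triglyceride in cells and serum-free medium at about six hours. Confirm that extra release is lysosomal by deleting SYT7. Then choose using residence and export together, since a dose with fewer resident droplets may have delivered more overall.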